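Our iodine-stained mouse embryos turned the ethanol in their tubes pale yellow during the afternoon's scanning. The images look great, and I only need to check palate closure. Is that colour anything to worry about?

No, that's normal. Iodine is only loosely held in tissue and dissolves readily in ethanol, so some always leaches out, and it takes very little to turn the liquid yellow. Since your images look great, go ahead and score the palates. Step through coronal slices from front to back so that you don't miss a partial cleft.

Contrast will fade if the embryos sit in ethanol for days, so scan any remaining ones soon after transferring them. If you need to rescan one that has faded, put it back in your usual iodine solution overnight and rinse it briefly before mounting.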